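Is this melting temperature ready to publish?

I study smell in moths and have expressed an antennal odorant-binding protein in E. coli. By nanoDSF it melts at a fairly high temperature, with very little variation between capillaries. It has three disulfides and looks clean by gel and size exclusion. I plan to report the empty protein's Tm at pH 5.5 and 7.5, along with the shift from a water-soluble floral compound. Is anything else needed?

Most people would first run another column and repeat the melt, then perhaps look for a bound lipid or sugar. Those checks can all miss stray metal. Histidines, carboxylates and terminal amines on an ordinary protein can collect ions such as zinc and retain them through chromatography. If the folded form holds the metal, you get a reproducible but inflated Tm.

The test that matters is a comparison of untreated material with Chelex-treated material, including your floral compound.

Put half the protein aside. Wash the resin, which starts out alkaline, and equilibrate it in assay buffer until the pH stops drifting. Give the remaining protein, the buffer and the odorant stock an hour of gentle mixing in separate closed tubes, starting at about 50 mg of resin per mL. The odorant needs this because a minor impurity in a concentrated ligand can resupply the metal. Remove the beads, work in metal-free plastic, and check pH and protein concentration again.

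Now melt treated and untreated protein, each with and without odorant, in triplicate at identical concentration and heating rate. Do this at both pH values. Histidine binds metal better above roughly pH 6.5, so a reassuring result at 5.5 does not cover 7.5.

Subtract treated Tm from untreated Tm. If the gap clearly exceeds your scatter, see whether about 1 mM EDTA reproduces it, whether a second round of resin leaves Tm unchanged, and whether about one equivalent of the suspected metal brings it back up. Add-back helps separate stripping from damage, while ICP-MS can name the metal.

Publish the treated baseline, describe the treatment, and give the shift as Tm(treated, with odorant) − Tm(treated, alone). Call anything unchecked "as purified".

You may find no effect, since evidence on how common this is remains thin, and disulfides alone can make a protein very stable. Chelex also leaves organic ligands behind, so "empty" needs its own evidence.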